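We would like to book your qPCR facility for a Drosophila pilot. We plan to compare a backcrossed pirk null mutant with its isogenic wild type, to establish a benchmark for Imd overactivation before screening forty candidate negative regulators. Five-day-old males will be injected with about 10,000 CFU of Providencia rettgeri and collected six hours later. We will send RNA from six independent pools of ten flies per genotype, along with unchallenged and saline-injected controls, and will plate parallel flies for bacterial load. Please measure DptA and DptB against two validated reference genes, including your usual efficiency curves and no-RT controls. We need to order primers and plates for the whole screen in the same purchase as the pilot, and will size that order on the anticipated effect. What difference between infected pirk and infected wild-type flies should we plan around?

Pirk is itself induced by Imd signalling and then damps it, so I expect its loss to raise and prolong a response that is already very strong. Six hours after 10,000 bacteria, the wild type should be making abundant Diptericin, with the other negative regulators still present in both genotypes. But does Diptericin have any room left to rise? Removing a brake near the receptor increases a transcript only while signalling still limits its production. With that many live bacteria multiplying in the fly, both genotypes could already be making DptA and DptB as fast as they can. The pathway could then be overactive in the mutant while your two readouts show nothing, and extra pools would not help. The same ceiling could hide real regulators among your forty candidates. Results on this are mixed between labs, so it is a risk to check in your own flies.

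I would allow for no difference at all under this challenge, and would not size the purchase on an assumed increase. Add a pilot arm with a much weaker challenge, such as a low dose of heat-killed bacteria, and compare normalized expression directly between the challenged genotypes. If the order cannot be split, buy general plates and these primers, which will serve either challenge. Fix the screen's conditions and replication only once pirk clearly separates from wild type.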